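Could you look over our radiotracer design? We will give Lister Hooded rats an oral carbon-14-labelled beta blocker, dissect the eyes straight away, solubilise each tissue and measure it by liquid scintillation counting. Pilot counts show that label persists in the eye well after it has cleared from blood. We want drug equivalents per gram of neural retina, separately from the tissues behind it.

Add a short fixation before you dissect. Persistent label in this pigmented strain suggests melanin binding, and a counter cannot distinguish retinal label from label on stray pigment. With a 200-fold excess in the pigment epithelium and choroid, 1% carryover makes retina read about three times too high.

1. Withdraw and freeze the ocular fluids immediately after death, while the eyes are in their sockets.
2. Immerse each trimmed eye in 2 mL of 10% neutral buffered formalin at room temperature for 90 minutes. This stiffens the layers and helps them separate.
3. Blot, discard the lens and anterior tissues, quarter the remainder, and remove vitreous. Detach the retina, rejecting heavily pigmented pieces, then strip the dark layer from the sclera.
4. Weigh, solubilise and count with quench correction. Reserve some retina for histology.
5. Count the used fixative too, and compare the intact posterior wall between fixed and unfixed partner eyes.

I expect modest loss, but experience is narrow. Formaldehyde-reactive compounds need their own validation, and matching totals do not prove that label stayed in its original layer.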